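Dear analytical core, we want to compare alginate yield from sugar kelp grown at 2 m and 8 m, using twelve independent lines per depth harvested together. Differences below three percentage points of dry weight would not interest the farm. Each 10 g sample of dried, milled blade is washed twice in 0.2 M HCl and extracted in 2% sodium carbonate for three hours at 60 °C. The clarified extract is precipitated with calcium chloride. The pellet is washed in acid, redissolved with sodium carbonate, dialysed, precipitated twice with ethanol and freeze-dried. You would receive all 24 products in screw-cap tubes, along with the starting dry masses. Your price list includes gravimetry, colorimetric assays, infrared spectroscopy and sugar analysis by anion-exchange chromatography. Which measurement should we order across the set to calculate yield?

Yield is product mass over starting dry mass, so weighing is the natural choice, provided that what reaches the tube is alginate. I need to consider what else in the blade could make it through, particularly anything that varies with depth.

Mannitol and laminarin could differ considerably with light, but they are soluble, largely leave in the acid washes, and are not precipitated by calcium. Fucoidan is also partly removed by acid, and most of the remainder should stay in the calcium supernatant. Cellulose goes at clarification. Some protein and phenolics may cling on, but they face calcium precipitation, acid washing and two ethanol precipitations. Salt would be my main worry in a crude preparation, yet here acid strips the calcium, and dialysis removes excess carbonate before ethanol could bring it down. The alginate itself should arrive as the sodium salt at both depths.

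The farm's threshold is 0.3 g per sample. Assuming a typical yield of 25%, or 2.5 g, contamination would have to differ between depths by about 12% of product mass to mimic that. This is implausible after such a cleanup. Warm carbonate may shorten the chains, but that affects viscosity far more than recovered mass.

Would a chemical assay do better? Uronic acid colour responses depend on the ratio of mannuronate to guluronate, which could itself change with depth. Chromatography needs hydrolysis, which releases and destroys those two sugars unequally. Infrared is useful for identity but poor for amount. All would add error, and I would still need the product mass.

Freeze-dried alginate does take up water from the air, which is cheap to deal with by drying to constant mass and cooling in a desiccator before weighing in tared vessels. I'm confident in recommending gravimetry alone on all 24, reported as recovered sodium alginate per starting dry mass, with each line as one replicate.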